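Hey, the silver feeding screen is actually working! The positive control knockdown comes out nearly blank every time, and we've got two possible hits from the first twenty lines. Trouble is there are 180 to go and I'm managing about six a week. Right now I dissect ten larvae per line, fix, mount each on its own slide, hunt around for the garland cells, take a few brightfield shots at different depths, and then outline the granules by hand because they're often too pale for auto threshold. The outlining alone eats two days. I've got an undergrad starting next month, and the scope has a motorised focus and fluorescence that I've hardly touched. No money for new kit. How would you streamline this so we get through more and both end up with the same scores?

The biggest saving is to stop outlining granules. First try darkening them, since about 10 seconds of mercury lamp UV through the DAPI filter turns yellowish inclusions permanently brown and may rescue auto thresholding. Check on a spare control when darkening plateaus, and that unfed cells stay blank. Give every cluster that dose through the same objective, even those that look empty.

1. Score each larva from 0 to 3 against reference pictures, with genotypes coded, saving measurement for hits. Have your undergrad and yourself independently score the same 30 images taken after UV, settle disagreements, and keep double-scoring a tenth.
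2. Drop to five or six larvae per line initially, with positive and negative controls in every batch.
3. Leave the garland cells attached to the proventriculus as a landmark, and mount each line on one slide with spacers, far enough apart that exposures don't overlap. Find them in brightfield, since searching by fluorescence can darken them unevenly.
4. Save a motorised z-stack preset, about 2 micrometre steps, with fixed lamp, exposure and white balance chosen on a darkened control.
5. For numbers, have a Fiji macro focus-stack the planes and apply one threshold. If that fails, measure background-corrected optical density in the sharpest plane within a rough outline of the cell cluster.
6. Retest candidates with ten or more larvae and an independent RNAi line, checking that the cells are present and the larvae are feeding.

Before switching, rephotograph your first twenty lines after UV to confirm the scoring and macro recover the control and both possible hits. If normal cells are still too pale, try longer feeding or double the silver on controls first. Twenty lines a week seems a reasonable target for two people, provided you stagger the crosses.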